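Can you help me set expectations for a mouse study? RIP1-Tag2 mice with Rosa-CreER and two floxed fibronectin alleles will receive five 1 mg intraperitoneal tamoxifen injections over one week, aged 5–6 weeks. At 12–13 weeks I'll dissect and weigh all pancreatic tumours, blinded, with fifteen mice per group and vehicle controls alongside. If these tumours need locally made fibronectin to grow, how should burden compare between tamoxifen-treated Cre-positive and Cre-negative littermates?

Tamoxifen at 5–6 weeks deletes fibronectin around the start of the angiogenic switch, before most tumour mass has formed. Rosa-CreER acts broadly, reaching the endothelial and other stromal cells that make much of the local fibronectin as well as the tumour cells. Deletion is permanent and inherited, so it continues to apply through the following six or seven weeks of growth.

Some cells will escape recombination, and I would ask whether they could take over and restore normal burden. That happens most readily when a gene benefits only the cell carrying it. Fibronectin is secreted into a shared matrix, much of it around vessels, so an escaping cell also supports its deleted neighbours and gains less of a competitive advantage. To erase the difference, escapers would have to restore an adequate supply early, across most lesions, with almost no delay to growth. Five tamoxifen doses normally give substantial recombination with this driver, so a minority of escapers is more likely to soften the effect than to hide a real growth requirement.

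Compare total tumour weight per mouse, using the animal as the replicate. Treating both genotypes balances tamoxifen exposure, and the vehicle groups show any baseline genotype difference.

If the tumours need locally made fibronectin, tamoxifen-treated Cre-positive mice should have a lower burden than their Cre-negative littermates, although you should still expect some tumours. The two vehicle groups should be similar.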